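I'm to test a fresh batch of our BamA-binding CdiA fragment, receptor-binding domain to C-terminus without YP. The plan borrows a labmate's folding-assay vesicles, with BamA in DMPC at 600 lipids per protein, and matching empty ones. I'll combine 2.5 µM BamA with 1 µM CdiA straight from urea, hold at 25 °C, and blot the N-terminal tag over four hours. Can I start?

These vesicles were made for a different activity of BamA, which gives me pause. Borrowing fails when the new reaction needs something the old conditions lack. Polar extract, for instance, permits folding but no detectable CdiA cleavage, probably because CdiA has to enter the bilayer itself.

But my labmate's lipid is DMPC, which is the best one known for this fragment, at this very temperature. The original purpose of the vesicles makes no difference.

I'll run it as written and calculate cleaved over total signal. A good batch should exceed 70% by four hours, with about a tenth cleaved in the empty vesicles.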